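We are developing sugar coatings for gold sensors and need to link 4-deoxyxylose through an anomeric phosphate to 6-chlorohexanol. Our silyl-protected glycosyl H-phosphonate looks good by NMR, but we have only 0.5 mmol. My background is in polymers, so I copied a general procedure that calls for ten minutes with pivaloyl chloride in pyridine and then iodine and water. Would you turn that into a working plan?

The change that matters most is to use 2,6-lutidine for coupling and oxidation alike. With a reactive sugar, the general procedure lets pyridine push out the activated anomeric phosphorus group, and much of your stock could end up as an N-glycosyl pyridinium salt. Lutidine's nitrogen is too crowded to attack carbon readily. This behaviour is plausible but unconfirmed for your sugar, so begin with 0.1 mmol.

Evaporate that portion from toluene and dry it overnight under vacuum. Add 2 mL of dry lutidine and 4–5 equivalents of alcohol. After ten minutes, introduce 4.5 equivalents of pivaloyl chloride dropwise at room temperature. Coupling will need about a day, so sample for ³¹P NMR until it finishes.

Next, chill to 0 °C and stir for an hour with 1.5 equivalents of iodine in 1 mL of lutidine/water (50:1). Quench with thiosulfate in triethylammonium bicarbonate buffer. Purify the chloroform extract on silica, using 0–10% methanol in chloroform with 1% triethylamine, and wash the product with buffer.

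Budget for roughly 40% yield. Scale up once you see a phosphorus signal around −2 ppm and an anomeric proton still split by phosphorus.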